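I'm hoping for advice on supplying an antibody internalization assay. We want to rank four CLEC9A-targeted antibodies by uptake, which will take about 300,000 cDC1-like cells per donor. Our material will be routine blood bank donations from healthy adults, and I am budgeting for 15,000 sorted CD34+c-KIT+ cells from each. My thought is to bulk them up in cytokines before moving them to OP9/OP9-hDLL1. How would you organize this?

I would drop the bulking step, since progenitors from unmobilized donors fail to expand there. Begin on feeders, with human bone marrow mesenchymal stromal cells (MSCs) replacing parental OP9. That substitution matters most, lifting live yield roughly tenfold and enriching for cDC1 markers.

Prepare 15 round-bottom wells, each holding 3,000 feeders at 3:1 MSCs (16 Gy) to OP9-hDLL1 (30 Gy), in IMDM with 10% fetal calf serum and 50 μM β-mercaptoethanol. The following day, add 1,000 progenitors each. Supply FLT3L at 100 ng/mL, SCF, TPO and GM-CSF at 5, IL-7 at 1 and M-CSF at 0.5. Refresh half, with cytokines, every six or seven days until harvest on days 14 to 21.

Budget about 45 loosely defined cDC1-like cells per progenitor, or 675,000, remembering that only some have the full phenotype. Labs disagree on yields, so first test three donors against your proposed scheme and against direct OP9/OP9-hDLL1 with this cocktail. Count live and XCR1+CLEC9A+ cells per progenitor after 14 days on feeders. Choose MSCs if they win convincingly, and otherwise the simplest culture reaching 300,000.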